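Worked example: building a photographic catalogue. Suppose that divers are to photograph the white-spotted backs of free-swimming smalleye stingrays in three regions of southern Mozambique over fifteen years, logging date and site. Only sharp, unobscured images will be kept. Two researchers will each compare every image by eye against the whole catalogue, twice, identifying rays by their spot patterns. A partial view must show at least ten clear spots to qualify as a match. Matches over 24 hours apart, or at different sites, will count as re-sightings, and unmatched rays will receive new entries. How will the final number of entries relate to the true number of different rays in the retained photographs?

The number of entries should be close to the true number of different rays photographed.

Each back carries many spots in an individual arrangement, so two rays are very unlikely to share ten clear spots in the same relative positions. That makes false mergers rare. Keeping only sharp, unobscured images and having two people search the whole catalogue twice also leaves few missed matches.

Could the spots change enough over fifteen years for a known ray to be entered again? Most of its pattern would have to become unrecognisable between sightings. Pigment patterns in spotted rays generally persist for years, and growth spreads the spots while preserving their arrangement. A few faded spots, new marks or scars would still leave plenty to match, and each re-sighting supplies a more recent reference. An occasional duplicate is possible, but substantial inflation is unlikely.

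The rule about 24 hours and different sites only decides which matches count as re-sightings. A ray photographed once or twenty times should still have one entry.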